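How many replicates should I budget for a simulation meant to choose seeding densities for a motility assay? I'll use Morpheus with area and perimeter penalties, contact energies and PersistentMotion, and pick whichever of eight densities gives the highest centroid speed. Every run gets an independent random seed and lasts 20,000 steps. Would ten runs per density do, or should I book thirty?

Correlated replicates are what most people would ask about, but independent seeds take care of that. The larger issue is that every run shares an unenforced assumption, namely that a moving body stays in one piece. If the rules let it dissolve around obstacles, each repeat can take the same shortcut, and averaging merely sharpens the wrong answer.

Your size penalties don't guarantee connected cells, so crowded runs could be too fast, and you might choose a density at which real cells jam. PersistentMotion can yield a speed increase with density, probably from fragments passing through neighbours, that reverses once cells must stay connected.

Spend your first runs on all eight densities, with and without ConnectivityConstraint, otherwise identical. Count connected components per cell, and note whether persistence rises with speed, since a speed-up alone is especially suspect. Check that constrained single cells still move realistically, recalibrating if necessary. Then set your replicate number from the variation between runs with intact cells.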